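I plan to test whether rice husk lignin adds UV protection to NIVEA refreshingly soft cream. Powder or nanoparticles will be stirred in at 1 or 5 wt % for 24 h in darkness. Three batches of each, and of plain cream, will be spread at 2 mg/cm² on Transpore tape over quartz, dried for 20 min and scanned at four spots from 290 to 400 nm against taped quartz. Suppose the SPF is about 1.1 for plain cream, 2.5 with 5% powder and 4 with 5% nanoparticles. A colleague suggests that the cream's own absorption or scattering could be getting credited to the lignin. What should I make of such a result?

Your colleague's mechanism is possible, since emulsions scatter light and some ingredients absorb UV, and a taped quartz blank does not subtract either. But your plain cream measures that contribution directly. An SPF of 1.1 means that about 91% of the sunburn-weighted UV gets through, compared with 40% for the powder and 25% for the nanoparticles. In effective absorbance, those are roughly 0.04, 0.40 and 0.60. The cream would have to contribute about ten to fifteen times its measured value to explain your results.

You might also wonder whether adding lignin changes the cream's scattering or the thickness of the film. With the same applied mass and drying time, even doubling the cream's contribution would add only another 0.04. Lignin's aromatic structures absorb strongly in the UV, which is a much likelier explanation. Some of its effect may be particle scattering, so use an integrating sphere if you can, because otherwise forward-scattered light counts as blocked and inflates the absolute SPF.

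I would take the result as showing that lignin adds real but modest UV protection in this test. Relative to plain cream, 5% powder raises SPF about 2.3-fold and 5% nanoparticles about 3.6-fold, with the nanoparticles performing better at equal loading, plausibly because they disperse more evenly. Report all three values as in vitro SPFs, and show your colleague the plain cream spectrum alongside the others, because that control already answers the objection.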